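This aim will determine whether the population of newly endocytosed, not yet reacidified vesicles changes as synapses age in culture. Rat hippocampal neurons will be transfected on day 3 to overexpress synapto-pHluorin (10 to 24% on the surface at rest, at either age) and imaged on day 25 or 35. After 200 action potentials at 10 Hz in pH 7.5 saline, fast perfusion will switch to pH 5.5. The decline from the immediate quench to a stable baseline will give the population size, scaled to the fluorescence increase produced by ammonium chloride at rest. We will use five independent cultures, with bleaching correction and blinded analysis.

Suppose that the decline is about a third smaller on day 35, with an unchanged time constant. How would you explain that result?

The acid-quench method relies on boutons being exposed to the bath, so that surface reporter goes dark at once while recently internalised reporter dims only as its vesicles reacidify. It was developed for dissociated hippocampal cultures like yours, although yours are fairly old. Thicker glial cover by day 35 could slow acid access and mix surface quenching into the decline. However, that would tend to enlarge the slow component and alter its kinetics. A smaller decline with the same time constant argues against it.

I also considered whether the sizeable surface pool of overexpressed reporter could distort the estimate. That pool disappears in the immediate quench, which you exclude, and its faint residual fluorescence becomes part of the baseline. It also contributes almost nothing to the ammonium chloride increase, because it is already bright at rest. Surface molecules can be retrieved into vesicles, but their share is similar at both ages. Even a shift across your whole range would only change the internal share from 90 to 76%, about a sixth, so it is an unlikely source of a one-third difference.

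I would take the result as a real reduction: at the time of the acid switch, day 35 synapses hold about a third fewer newly endocytosed, still alkaline vesicles relative to their total labelled vesicle pool, and those vesicles reacidify at the usual rate. Since this population is roughly the rate of endocytic arrival multiplied by the time spent alkaline, the likeliest explanation is that a smaller fraction of the pool is being retrieved per second at the end of the train. That could follow from slower retrieval or from a smaller fraction being released, including through growth of the resting pool. The stimulus-evoked rise in bafilomycin, the post-stimulus decay at pH 7.5 and the unscaled ammonium chloride responses would help distinguish these.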